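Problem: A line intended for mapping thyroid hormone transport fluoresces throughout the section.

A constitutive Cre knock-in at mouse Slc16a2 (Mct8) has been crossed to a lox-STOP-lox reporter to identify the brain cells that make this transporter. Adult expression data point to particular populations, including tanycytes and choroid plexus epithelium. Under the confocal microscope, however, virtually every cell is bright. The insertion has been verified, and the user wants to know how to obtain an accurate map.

Likely cause: Cre acted in the early embryo, and all descendants inherited the activated reporter. Slc16a2 transcripts peak around embryonic day 5.25, which probably explains why this driver leaves blastocysts unlabeled but marks nearly all cells by day 10.5.

Other loci fire sooner. Tnfrsf17 (BCMA) is expressed only by antibody-secreting cells in adults, but has a short burst at the 4- to 8-cell stages, and its constitutive Cre also labels the whole body. Even a perfectly specific direct reporter cannot expose such a burst in adult tissue, because it shows only recent expression.

Remedy:

1. Pause colony expansion. Image brain, blood and another organ, such as liver, from carriers and Cre-negative reporter littermates at identical settings.
2. Match the signal to genotype. Widespread labeling restricted to carriers fits embryonic activity. True labeling in noncarriers suggests parental germline recombination or maternal carryover, so review the breeding scheme.
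3. Retrieve the gene's expression in oocytes, zygotes, 2-cell, 4-cell and 8-cell embryos, morulae and blastocysts, and then across implantation and early post-implantation development. Do this before adopting any replacement driver too.
4. Judge each stage separately. Looking only at blastocysts would miss both pulses described here, and stopping before implantation would miss the Mct8 peak.
5. To map current expression, change to a direct reporter. For permanent marking or deletion, induce CreERT2 in adults, which gives specific labeling at the Mct8 locus.
6. Validate the new line in its first litter, including uninduced controls for CreERT2.
7. Treat floxed genes already combined with the constitutive driver as potentially deleted everywhere until you have tested several tissues.

Limits: The timing of both pulses is inferred from separate embryo transcriptomes. Alleles that recombine less easily than a sensitive reporter may behave differently. At a new locus, early transcripts signal risk without proving recombination, so settle the question with a reporter cross.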